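Does processing really erase a label? Sections tagged with biotin for protein capture are often discarded after an avidin-based colour stain, on the assumption that the tags are blocked. They actually give protein profiles resembling unstained ones, probably because hot detergent extraction releases avidin from the anchored biotin. A durable label can remain available long after we have written it off.

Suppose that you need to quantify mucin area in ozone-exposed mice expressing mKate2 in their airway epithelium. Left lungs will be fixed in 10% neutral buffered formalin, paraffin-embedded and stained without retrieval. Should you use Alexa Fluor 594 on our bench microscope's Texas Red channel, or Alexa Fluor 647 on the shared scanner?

The first option writes off mKate2 just as others write off biotin. Here, though, a lingering label contaminates the measurement: expressing cells should add to the thresholded area, exaggerating mucin, perhaps severalfold.

Airway mKate2 can remain visible through Texas Red filters after embedding and dewaxing, with no antibody, so take the second option.

1. Dewax and rehydrate reporter-positive and reporter-negative sections, both from ozone-exposed mice, and mount with DAPI alone.
2. Image every intended channel at identical settings.
3. Stain the study sections with Alexa Fluor 647, exciting near 640 nm.
4. Set the threshold from the controls, confirming that the reporter alone contributes almost no area.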